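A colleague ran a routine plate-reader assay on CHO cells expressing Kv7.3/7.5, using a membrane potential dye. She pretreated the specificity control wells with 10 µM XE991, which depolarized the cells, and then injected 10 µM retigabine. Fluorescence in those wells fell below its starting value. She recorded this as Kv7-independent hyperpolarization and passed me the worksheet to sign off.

That label is premature. This dose leaves roughly half of Kv7.3/7.5 current available, so anything beyond a doubling by retigabine overshoots baseline. The control would be more convincing with Kv7.4, which is strongly inhibited and hardly recovers. Findings differ among laboratories, so she should patch this line in vehicle, XE991, and both drugs. She should then repeat the plate at a blocker concentration shown to remove nearly all the current. A shrinking response would support action through Kv7, while a persisting one would justify looking elsewhere.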